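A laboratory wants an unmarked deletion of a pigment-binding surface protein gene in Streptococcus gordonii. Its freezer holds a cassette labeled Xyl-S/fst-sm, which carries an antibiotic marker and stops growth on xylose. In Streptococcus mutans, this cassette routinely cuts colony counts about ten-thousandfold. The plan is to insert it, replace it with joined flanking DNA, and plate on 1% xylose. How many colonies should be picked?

Kill ratios belong to a particular repressor allele in a particular host, and one residue can shift them a thousandfold. XylR(A7S) and XylR(A7T) work equally well in S. mutans, yet in S. gordonii A7T selects about a thousandfold and A7S hardly at all. Picking a few extra colonies cannot cover that gap. These estimates rest on one S. gordonii strain, so measure your own.

1. Sequence the repressor, promoter, ribosome binding site, and toxin gene. The label does not establish the allele.
2. Insert the A7T version at the intended locus, alongside the freezer version if it differs.
3. Plate dilutions of several clones with and without xylose. Calculate R as uninduced CFU/mL divided by induced CFU/mL.
4. Proceed when R is at least 1,000 and uninduced growth is normal. If R is near one, change variants and test a second locus.

For replacement frequency f, the correct fraction is about p = f/(f + 1/R). Picking ln(0.05)/ln(1 − p) colonies gives a 95% chance of success. Include a no-DNA control, confirm marker loss, and sequence the edit.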